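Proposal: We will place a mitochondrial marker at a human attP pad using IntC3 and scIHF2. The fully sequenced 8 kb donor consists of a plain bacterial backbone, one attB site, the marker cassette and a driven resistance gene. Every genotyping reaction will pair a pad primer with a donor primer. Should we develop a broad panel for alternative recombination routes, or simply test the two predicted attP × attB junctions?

Review: Random integrants will survive selection, but requiring a pad primer in each reaction keeps them from passing as targeted. The real question is whether it is safe to screen for only the textbook product of an engineered enzyme. That becomes risky when the substrate offers a competing site, because successes by the other route score as blanks. With donors bearing both attB and attL, IntC3 tends to insert the whole plasmid through attL, and an attB screen overlooks those clones.

This donor has no attL. There is neither a rival partner for the pad nor a second site with which to excise the backbone, and attB-only donors recombine as expected. Take the simpler option. Draw the plasmid opened at attB, amplify the resulting attR and attL junctions, and finish with the usual subcloning, sequencing and copy number check.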